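In adult Drosophila brains, at least one sNPF-GAL4 line rarely gives detectable labeling in the clock neurons reported to contain sNPF. Peptide maps predict about four small ventrolateral neurons (s-LNvs) and two dorsolateral neurons (LNds) per hemisphere. Even with antibody-stained 40xUAS-mCD8::GFP, labeling averages roughly zero in females and under half a cell of each type per hemisphere in males, although the sex difference is uncertain. Labeling is also rare with Chrimson-mVenus, yet the same driver consistently labels the mushroom bodies.

It is natural to treat the peptide map as the driver's expression pattern. Doing so can leave you with far too few labeled cells, or lead you to credit a behavior to neurons you have not shown you are manipulating.

One unproven possibility is that the driver is active in these cells below the detection limit. It could instead be off in most of them and switch on sporadically. An unlabeled cell therefore may or may not contain a working amount of your effector.

By default, plan for rare labeling until you have counts for your own driver, reporter and sex. A workable way to count is to identify clock neurons independently, by staining for Timeless at zeitgeber time 20 (ZT20) or for PDF in the s-LNvs, and then score GFP within them. Allow for a shortfall with other sNPF drivers too, since their coverage is unproven.

To check your stock, cross it to 40xUAS-mCD8::GFP and stain about five brains of the sex you will use for GFP and PDF, adding Timeless at ZT20 if LNds matter. Bright mushroom bodies confirm that the cross and GFP staining worked. If you see about four s-LNvs and two LNds per hemisphere, confirm with your effector and proceed. If clock cells are rarely labeled, plan from your own counts or, if they are near zero, first try validating another driver.

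Sparse labeling also undermines imaging checks of GAL80 repression, because there is almost no signal to remove. Validate the repressor against a driver that reliably labels the target cells, such as PDF-GAL4 for PDF-GAL80. Loss of that labeling shows that the repressor works in those cells, though repression of sNPF-GAL4 itself remains an inference.

The sNPF driver targets many other neurons, and CRY-GAL80 could act in some of them, so a behavioral change with that repressor does not single out clock cells. Do not attribute a behavior to the s-LNvs or LNds without independent evidence, especially when your stock rarely labels them.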